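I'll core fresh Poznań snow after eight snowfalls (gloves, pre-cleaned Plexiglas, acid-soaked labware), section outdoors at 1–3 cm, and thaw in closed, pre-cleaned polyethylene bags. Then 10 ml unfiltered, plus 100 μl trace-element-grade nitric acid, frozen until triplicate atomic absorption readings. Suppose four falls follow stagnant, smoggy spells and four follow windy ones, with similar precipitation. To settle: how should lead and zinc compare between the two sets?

Lead and zinc in city air travel mainly on particles from coal burning, industry and traffic. During a stagnant winter spell, a shallow mixing layer lets these accumulate, whereas wind dilutes them and carries them away. Falling snow collects particles on its way down, and more settle onto the surface afterwards. With similar precipitation, dilution is comparable, so dirtier air should give more metal per litre of meltwater. The contrast will be weaker for any fall where a front clears the smog before the snow begins.

Could leaving the samples unfiltered distort the comparison? The roughly 1% nitric acid will release metal from particles, so the readings cover dissolved plus acid-leachable metal, which suits the question. Windblown dust could raise the windy set, but reversing the order would take a substantial dry, metal-rich source nearby, and damp or snow-covered winter ground yields little dust. Any losses to the bags during thawing affect both sets and are unlikely to change their order.

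I'll compare only the newly fallen layers, weighting sections by their water content. Triplicate readings measure instrument precision, so the real replication is four falls against four. That is too few to fix an exact ratio, and individual events may overlap.

Both lead and zinc should be higher on average after the stagnant, smoggy spells, with zinc probably exceeding lead in both sets.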